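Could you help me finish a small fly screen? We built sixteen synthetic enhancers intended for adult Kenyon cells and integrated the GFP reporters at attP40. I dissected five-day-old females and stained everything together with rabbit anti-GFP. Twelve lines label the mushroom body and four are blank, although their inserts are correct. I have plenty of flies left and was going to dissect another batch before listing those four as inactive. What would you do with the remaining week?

Spend it finding out whether those four lines still have recognizable Kenyon cells. Lost or altered cells could leave a working enhancer with nowhere to express. More GFP-only dissections cannot reveal that, nor can the shared site or your twelve positives.

1. Take about ten five-day-old brains from each blank line and one positive line. Add mouse anti-Dachshund to your rabbit anti-GFP, using spectrally separate secondaries.
2. Find the cell body clusters around the calyces, since other neurons also express Dachshund. Image right through them, comparing size and intensity with the control.
3. Score each brain. GFP in marked Kenyon cells means active, normal Dachshund alone means no detectable activity at this age, and neither signal means inconclusive.
4. If Dachshund is absent throughout the brain, restain. If only the clusters lack it, follow up with a nuclear stain and mushroom body morphology. Marker loss alone does not prove death or implicate the enhancer.
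5. List the three categories with brain counts, and divide active lines by all sixteen.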